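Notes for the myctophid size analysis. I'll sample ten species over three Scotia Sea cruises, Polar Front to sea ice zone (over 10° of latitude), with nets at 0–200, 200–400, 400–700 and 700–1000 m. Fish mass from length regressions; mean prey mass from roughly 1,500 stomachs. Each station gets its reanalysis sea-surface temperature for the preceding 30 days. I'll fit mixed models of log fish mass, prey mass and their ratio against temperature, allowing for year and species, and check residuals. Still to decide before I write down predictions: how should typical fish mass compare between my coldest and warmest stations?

Your starting expectation comes from both physiology and biogeography. Ectotherms in colder water tend to mature later and at larger sizes. In the Scotia Sea, many myctophids also recruit towards the north, so the southern stations should hold fewer juveniles and proportionally more large individuals and large-bodied species.

If the analysis misled you despite tidy residuals, I would look first at the temperature assignment, since no residual check can show that surface values describe fish living down to 1000 m. Deep water varies much less along your transect, and in the south it can be warmer than the surface. To reverse your comparison, though, surface temperature would have to rank the stations' habitats in substantially the wrong order. That is unlikely from the Polar Front to the sea ice zone: the upper ocean broadly cools southwards, and many of these fish migrate into it at night to feed. The mismatch mainly changes the slope per degree, which you should describe as an association with surface temperature.

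I would predict heavier fish at your coldest stations, with log mass declining as surface temperature rises. Expect that to reflect both species turnover and size shifts within some species, without requiring all ten to follow it. Report the overall station pattern alongside the species-adjusted slope, which may be shallower because it removes much of the turnover.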